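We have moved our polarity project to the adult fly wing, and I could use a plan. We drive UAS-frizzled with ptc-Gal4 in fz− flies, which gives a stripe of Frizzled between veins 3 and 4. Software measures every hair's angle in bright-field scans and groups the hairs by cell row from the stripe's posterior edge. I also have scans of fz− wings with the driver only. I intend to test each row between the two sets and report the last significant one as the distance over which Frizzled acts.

That test finds where the wings differ, which may extend beyond where Frizzled signals. A stripe of overexpression might alter cell packing or wing shape and nudge distant hairs, and sensitive software would register that as a response.

Measure this background in flies lacking Van Gogh (Vang), Frizzled's partner on the neighbouring cell. Raise Vang− flies with ptc-Gal4 and your existing UAS insertion, plus Vang− flies with ptc-Gal4 only. Both are necessary, because each mutant has its own hair swirls. Keep temperature and genetic background matched.

For each fly and row, average the cosine of the angle between each hair and the direction leading away from the stripe, since hairs tend to point away from high Frizzled. Then compute:

(fz− expressing − fz− driver only) − (Vang− expressing − Vang− driver only).

Bootstrap whole flies for confidence intervals. Moving outward, count consecutive rows in which this value is clearly positive. Check that hairs bordering the stripe in Vang− wings do not clearly reorient, and state your assumption that nonspecific effects are alike in both mutants.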